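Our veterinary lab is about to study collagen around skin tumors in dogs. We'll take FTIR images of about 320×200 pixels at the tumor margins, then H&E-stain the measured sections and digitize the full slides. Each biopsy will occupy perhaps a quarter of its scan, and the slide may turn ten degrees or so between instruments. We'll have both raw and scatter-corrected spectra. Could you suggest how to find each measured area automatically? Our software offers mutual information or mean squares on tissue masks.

I would start with clustering, restricted mutual information (RMI), and a coarse-to-fine search. Ordinary mutual information (MI) can place a small field out on the glass, even with glass classed separately. Masks alone discard the internal tissue pattern. For lung fields near your size, expect mask matching to place about a third correctly and the combined procedure about four in five. Those rates may differ in skin and don't isolate the benefit of RMI, so set aside a few fields whose positions you know.

Begin by shrinking the scan to the FTIR pixel size. Mark as 0 all glass-colored H&E pixels and all infrared pixels with low integrated absorbance. Use the raw spectra for this, as background appears highly absorbing after resonance Mie correction. Divide the remaining pixels by k-means++, initially into eight spectral and ten stain clusters.

For every trial position, compute MI with background included, followed by

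RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Here m is the share of pixels where one image shows tissue and the other background, and b is the share where both show background. Set α to 0.25, stick to one logarithm base, and leave out the last term whenever b is zero. The added terms softly penalize tissue–background overlap and leave tissue correspondences open.

To choose search steps, register a field against itself and measure the peak's width for each parameter. Score a grid at those spacings, then keep halving them near high scores. Allow rotations of ±30° and scales from 0.8 to 1.2.

Before the full batch, process the known fields twice, changing only α from 0 to 0.25. Should RMI alone fail, review your masks. Should both fail, see whether the true position outscores the returned one. If so, refine the search, and if not, revisit the masks, clustering, or area measured. Once RMI recovers the known fields, run the remaining biopsies with those settings.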